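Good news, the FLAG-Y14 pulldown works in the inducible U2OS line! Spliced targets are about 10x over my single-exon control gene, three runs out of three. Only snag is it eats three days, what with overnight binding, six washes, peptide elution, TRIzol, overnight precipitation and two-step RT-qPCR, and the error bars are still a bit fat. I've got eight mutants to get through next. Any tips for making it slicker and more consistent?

With tenfold enrichment three times running, you have room to trim this to about a day and a half. The best change is replacing TRIzol and overnight precipitation with a small RNA column, since phase separation and tiny pellets are likely sources of your scatter. Skip peptide elution too: add the kit's lysis buffer directly to the washed beads, clean up the supernatant and elute in about 15 µl. Include DNase, because your single-exon control also amplifies from genomic DNA.

Cut binding to two hours at 4°C, ideally with about 20 µl of magnetic anti-FLAG slurry, and use four timed washes, moving to a fresh tube for the last. One-step RT-qPCR saves handling for three or four targets, but keep two-step for a bigger panel.

Try the old and new protocols side by side on split wild-type and untagged parental lysates first. If the parental background creeps up, restore peptide elution, which leaves bead-stuck RNA behind. If target recovery drops, extend binding to four hours.

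For the mutants, run all eight alongside wild type and parental cells (or uninduced, if not leaky) in each batch, on three separate occasions. You can snap-freeze pellets from independent inductions in advance. Match confluence, induction time and lysate protein, dispense beads from one well-mixed stock, and save 5% input. Calculate percent input and compare with that day's wild type, doing statistics on the log scale.

Take background from the same amplicon in the parental IP. Single-exon mRNAs can bind junction complex subunits weakly, so normalising to one could hide a mutant that loses binding to both. This varies with transcript and protocol, so check yours against the parental IP. If you also report that ratio as preference for spliced RNA, a control beyond about Ct 30 may be driving your error bars, so average two or three better-expressed intronless transcripts.

Finally, titrate induction so that the mutants express similarly, and keep a tenth of the beads before RNA lysis to blot for FLAG, MAGOH and eIF4A3. Low FLAG points to poor expression or capture, loss of MAGOH to a defective heterodimer, and loss of eIF4A3 alone to failed complex assembly.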